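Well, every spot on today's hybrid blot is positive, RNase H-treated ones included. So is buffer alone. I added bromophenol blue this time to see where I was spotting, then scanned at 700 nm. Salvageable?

Probably, yes. Bromophenol blue fluoresces strongly in the 700 nm channel, so you are almost certainly imaging the dye, which is why buffer alone is positive.

Wash the membrane in TBS with 0.1% Tween 20 for three or four rounds of 15 minutes, then rescan. The dye can still fluoresce after the blue is no longer visible, so judge progress by the buffer spot. If that reaches background and the RNase H spots fall well below their untreated partners, you can read the blot.

If it persists, reprobe with an 800 nm anti-mouse secondary, checking the bare membrane in that channel first, or use an HRP secondary and chemiluminescence. Your first secondary may occupy many of the binding sites, so repeat the S9.6 incubation beforehand. Treat the rescued blot as qualitative and repeat it for numbers. I wouldn't just subtract the buffer spot, because dye retention can vary between spots.

Next time, leave out the dye and guide your spotting with a light pencil grid, since many inks fluoresce too. Scanning before adding antibodies will reveal any such background, and methylene blue staining should wait until after imaging because it also glows at 700 nm. If a dye-free buffer spot is still positive, replace the buffer and clean whatever you spot with.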